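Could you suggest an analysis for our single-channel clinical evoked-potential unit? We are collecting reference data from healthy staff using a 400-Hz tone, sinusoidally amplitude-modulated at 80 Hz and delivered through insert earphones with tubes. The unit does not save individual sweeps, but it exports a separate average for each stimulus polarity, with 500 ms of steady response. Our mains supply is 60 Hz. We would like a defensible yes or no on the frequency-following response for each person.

The usual approach is to look for a peak at 400 Hz and stop, which can put healthy responders in the "no" column. Your stimulus also has sidebands at 320 and 480 Hz. Locking to either is a frequency-following response, and in some listeners a sideband is detectable when the carrier is not. Here is what I would do.

1. Commit now to two targets, 400 and 320 Hz. You cannot use 480 Hz, as it is the eighth mains harmonic. Score the 80-Hz envelope response on its own.
2. Subtract the two exported waveforms. Do not use their sum, which cancels the components you want. Having both polarities is essential for you, because 400 is a multiple of 80 and both targets therefore overlap envelope harmonics.
3. Take the Fourier transform of the 500-ms difference with no zero padding. You will get 2-Hz bins, with each target exactly on a bin.
4. At each target, divide the power by the average power in 20 surrounding bins, avoiding mains harmonics such as 300 and 420 Hz and any other response frequency. Compare this with F(2, 40), provided the nearby noise is flat.
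5. Say yes when either 320 or 400 Hz gives a ratio above 4.05. That cutoff splits the 0.05 error allowance between two tests. Hold every staff member to it.
6. Collect silent runs with matching sweep counts and score them identically to estimate false alarms. Then play the tone with the tube clamped. A peak that survives suggests leakage, which can mimic a sideband response as well as a carrier response.

Record the passing frequencies, and keep people who pass only at 320 Hz among your responders. Expect them to be uncommon, although there is little evidence on their prevalence or repeatability, and a second visit would help you judge. If both targets fail, check residual noise and sweep count, then use the words "not detected." That result is not a diagnosis.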